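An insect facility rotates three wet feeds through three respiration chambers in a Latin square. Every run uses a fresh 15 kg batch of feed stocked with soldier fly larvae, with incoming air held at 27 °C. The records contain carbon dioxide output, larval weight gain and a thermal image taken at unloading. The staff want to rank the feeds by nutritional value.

An immediate ranking could blame nutrition for heat damage. A batch's warming rate equals heat production minus heat loss, divided by heat capacity. Deep feed loses heat slowly, whatever the chamber, and production peaks at different times for different feeds. Rotation therefore cannot cancel it. Early heat eventually dissipates, so very different histories can leave identical final images.

It follows that each core must be probed at least daily from loading, alongside larval weighings. Check whether growth falters around the peaks. Wherever the curves differ, attribute performance jointly to the feed and the conditions it generated.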